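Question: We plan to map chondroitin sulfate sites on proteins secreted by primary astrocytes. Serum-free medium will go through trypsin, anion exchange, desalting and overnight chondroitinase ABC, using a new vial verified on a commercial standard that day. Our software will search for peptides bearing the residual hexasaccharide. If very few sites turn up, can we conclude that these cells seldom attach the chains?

Best answer: Most people would ask whether the enzyme had gone off, but your same-day standard covers that.

What it leaves open is that you test the enzyme on clean material and use it on a concentrate. Substances carried along with a sample can hold back a reaction while the control runs perfectly. In rapid Nanopore sequencing, for instance, adding more DNA extract reportedly can worsen the library because one kit's elution buffer comes too, with azide the suspected culprit.

Your likely passengers are DNA and RNA from dead cells, which bind an anion exchanger as the chains do. If trimming stops early, the peptides will be too heavy for your search, and occupied sites will go uncounted. So a short list wouldn't support your conclusion.

In insulinoma medium, co-purified nucleic acids can inhibit chondroitinase ABC enough to make octasaccharides the main overnight remnant. For astrocytes that is a suspicion, which you can test by splitting the desalted sample. Give half benzonase for two hours at 37 °C in Tris, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate and ultrafilter before the lyase. Search both halves with zero to four extra disaccharides of 379.1115 Da each, and keep the nuclease step if it raises the hexasaccharide share.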